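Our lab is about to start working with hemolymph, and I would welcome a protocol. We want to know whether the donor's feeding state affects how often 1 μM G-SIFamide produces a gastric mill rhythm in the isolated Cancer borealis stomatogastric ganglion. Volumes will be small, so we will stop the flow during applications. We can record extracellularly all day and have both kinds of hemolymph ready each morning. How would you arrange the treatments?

Randomize each ganglion to fed or unfed hemolymph, and give it peptide in hemolymph once. Although your day has room for both, the first incubation largely prevents a second gastric mill response. With unfed hemolymph, the chance falls roughly tenfold. A static incubation at 10 μM in saline also does this, so any such benchmark needs a separate group.

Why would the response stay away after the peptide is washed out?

The mechanism is unknown. The loss after an hour's wash is caused by the strong exposure itself, rather than by handling or time in the dish. Receptors might be lost, or the intense rhythm might leave a lasting change, but neither explanation is established. The little evidence available indicates that washing for 2–6 hours does not reverse it. Pyloric acceleration persists, so you cannot use that to clear a ganglion for reuse.

Run each preparation this way.

1. Draw fresh hemolymph from a crab unfed for at least 24 hours or fed one hour before, as assigned, and chill it.
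2. Surround the desheathed ganglion with a petroleum jelly well holding 300–500 μL. Let it rest for at least 30 minutes after isolation.
3. Incubate for 15 minutes in saline and another 15 in saline containing 1 μM peptide. This does not detectably suppress the later response.
4. Restore saline flow for 60–90 minutes.
5. Incubate for 15 minutes in hemolymph and another 15 in hemolymph with 1 μM peptide added just before use. Match the handling to your controls, since the well warms by up to 3°C without flow.
6. Look for inferior cardiac bursts lasting a second or more, with pyloric pauses and coordinated lateral gastric, anterior median and dorsal gastric activity. Dorsal gastric bursts need not occur every cycle, and alone they do not count.

Then compare the fraction of responding ganglia between your two groups.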